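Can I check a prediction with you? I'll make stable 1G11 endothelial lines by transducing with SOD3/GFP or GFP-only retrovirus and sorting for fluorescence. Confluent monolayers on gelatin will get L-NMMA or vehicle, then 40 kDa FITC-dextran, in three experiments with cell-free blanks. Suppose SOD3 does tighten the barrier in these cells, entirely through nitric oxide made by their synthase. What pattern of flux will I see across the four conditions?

SOD3 removes extracellular superoxide, which otherwise consumes nitric oxide. Under the stated assumption, it tightens the barrier by preserving nitric oxide made by the cells. L-NMMA inhibits that production, leaving SOD3 with little to protect, so the difference between the lines should depend on an active synthase.

One concern is that the sorted lines might differ for reasons unrelated to SOD3, such as integration sites or accidental selection of unusually tight cells. To distort the pattern, a few atypical clones would have to dominate one population. Fluorescence sorting normally collects many independent transductants, averaging out those effects, and the GFP-only line undergoes the same handling. Without a severe bottleneck, this is unlikely to matter. An unrelated difference in tightness would also tend to persist under L-NMMA. Peculiarities of 1G11 could limit extension to other endothelia, but they do not affect a prediction about these cells.

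Another concern is incomplete inhibition, because L-NMMA competes with arginine in the medium. A dose well below the arginine concentration could leave part of the SOD3 advantage intact. With the usual excess of inhibitor and preincubation, maintained during the flux measurement, that residual should be small.

The expected pattern is therefore lowest dextran flux in SOD3/GFP cells with vehicle, and higher flux in GFP-only cells with vehicle. L-NMMA should raise flux through the SOD3 monolayers to about the level of GFP-only monolayers given L-NMMA, abolishing the difference between the lines. The GFP-only cells may change little or become somewhat leakier, depending on how much basal nitric oxide supports their barrier, so the two inhibited groups need not match the GFP vehicle group. All four should lie well below the cell-free blanks. The informative result is a SOD3 advantage that is present with vehicle and disappears with L-NMMA.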